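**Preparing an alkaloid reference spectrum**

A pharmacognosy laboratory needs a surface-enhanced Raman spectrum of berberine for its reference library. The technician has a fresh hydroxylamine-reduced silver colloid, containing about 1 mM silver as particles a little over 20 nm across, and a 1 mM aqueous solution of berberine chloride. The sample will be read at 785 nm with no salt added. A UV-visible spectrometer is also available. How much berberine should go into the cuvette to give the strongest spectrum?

Aim for a final concentration of 1 µM. Dilute the stock fiftyfold to 20 µM, add 50 µL to 950 µL of colloid, and measure immediately.

Saturating the silver with 10-100 µM seems safer, but gives a signal several times weaker. Berberine is a cation and is itself the aggregating agent here, so its concentration decides which aggregates form. This matters more than the number of molecules available to scatter. The peak is sharp, and at 0.1 µM the signal disappears. Calculating monolayer coverage will not locate it, because reasonable estimates of particle number give anything from about 0.2 to 5 µM.

To confirm the choice, prepare fresh mixtures at 0.1, 1, 10 and 100 µM and compare them at equal age. Integrate the Raman band at 1242-1308 cm⁻¹, and look for the mixture with the strongest extinction band near 700 nm. A colour change is insufficient, since overdosed colloid also aggregates. The optimum is only coarsely known for this recipe in water, so repeat the series if you change the coating or add salt.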